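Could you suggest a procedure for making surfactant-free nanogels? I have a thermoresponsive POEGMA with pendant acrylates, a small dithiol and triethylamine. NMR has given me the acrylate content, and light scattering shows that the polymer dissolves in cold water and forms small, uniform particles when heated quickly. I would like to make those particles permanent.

Hot particles can look equally small whether or not they are crosslinked. Chains collapsing from water probably leave the reagents outside, so precipitate everything together instead. Dissolve the polymer in tetrahydrofuran at 0.5 mg/mL with half a mole of dithiol per mole of acrylate and catalytic triethylamine. Promptly drip this into three volumes of vigorously stirred deionized water at 70 °C, vented in a hood, and hold for two hours. The evidence covers only one copolymer, so check by cooling below the cloud point. Nanogels swell and keep scattering light, whereas uncrosslinked aggregates dissolve.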